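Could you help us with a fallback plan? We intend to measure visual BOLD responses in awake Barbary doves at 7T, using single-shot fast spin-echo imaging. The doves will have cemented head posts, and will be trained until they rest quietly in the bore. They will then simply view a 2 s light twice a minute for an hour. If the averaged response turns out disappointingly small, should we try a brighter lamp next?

Most people would blame the air cavities in the skull, but your spin-echo sequence is already suited to those.

I would look first at the hour in which nothing matters to the subject. Training removes the unease that keeps an animal vigilant, and monotony supplies nothing to replace it. Stimuli then arrive during sleep, and probably add little to the mean.

Pigeons accustomed to scanning doze with their eyes shut. If your doves do likewise, you might blame the lamp, or decide that the species has a feeble vascular response, when the birds were seldom looking. In doves this is only a suspicion, so film the eyes in a pilot. If it is right, closures should be common and should coincide with weaker responses.

In that case, try a sip of water with each light before changing the brightness. For pigeons, the method is to withhold water overnight with ethical approval, offer about 0.2 ml at the beak tip for 1 s of each light without demanding anything, and restore free access afterward. Its support is practical experience. Doves are smaller, so agree on a smaller sip and a safe restriction period with your veterinarian.

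Leave the lower jaw free. Drinking causes negligible head motion in rigidly fixed pigeons, and your motion estimates will show whether your posts do as well. Nor would I reject water because it activates other areas. Take your signal from primary visual tissue, the entopallium, and describe it as a response to light and water together. Record the jaw with a piezoelectric sensor, subtracting a nearby reference sensor to cancel scanner interference, and check for sleep or satiety whenever the drinking stops.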